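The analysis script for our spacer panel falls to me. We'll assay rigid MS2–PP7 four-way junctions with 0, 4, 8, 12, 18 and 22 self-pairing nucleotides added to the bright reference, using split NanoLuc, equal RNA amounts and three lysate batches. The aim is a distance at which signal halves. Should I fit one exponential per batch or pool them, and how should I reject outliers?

Either fit treats length as changing just one thing. In a helical connector it changes both reach and angle, and since angles repeat, the response can fall and rise again.

An exponential through my short spacers would mistake rotation for a very steep distance dependence. An outlier filter might then delete the real recovery among the long ones.

I should expect near-background light around +8, even with flexible linkers, and a partial return around +18, probably reflecting roughly half and full turns.

I'll take pair counts from each complete fold, starting from half the added nucleotides, and assign 33 degrees and 0.28 nm per pair. For each batch I'll plot fold change over no RNA, retaining reproducible rebounds. I'll judge distance only between similarly oriented designs, and report the trough and recovery in place of a halving distance.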